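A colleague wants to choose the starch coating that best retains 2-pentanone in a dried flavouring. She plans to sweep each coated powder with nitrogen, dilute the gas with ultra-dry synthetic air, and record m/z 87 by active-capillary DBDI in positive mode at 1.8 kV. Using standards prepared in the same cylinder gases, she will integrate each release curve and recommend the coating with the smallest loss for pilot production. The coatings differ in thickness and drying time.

**Review:** The ranking is unsafe until humidity at the source is controlled. In such dry gas, pentanone gives mostly fragments, leaving little at m/z 87. A damper coating might preserve more MH⁺ and look leakier. Whether the powders release enough water to do so is uncertain, since the changeover point has not been located.

Keep the sweep dry, but route the dilution air through pure water, at 850 sccm out of roughly 1100 sccm. Wait at least 8 minutes, then confirm with blank and standard scans starting at m/z 10 that MH⁺ predominates. Check that humidity stays equal across standards and coatings, and recalibrate before integrating any curves.

Why should water protect the ion? Humid gas supplies hydrated hydronium ions, which protonate ketones gently. In dry gas these disappear and N₂H⁺ is present. Its much more exothermic proton transfer is probably what breaks MH⁺ apart, though energy from the discharge or interface has not been ruled out.

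Choose the pilot coating only from release curves measured at constant, added humidity.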